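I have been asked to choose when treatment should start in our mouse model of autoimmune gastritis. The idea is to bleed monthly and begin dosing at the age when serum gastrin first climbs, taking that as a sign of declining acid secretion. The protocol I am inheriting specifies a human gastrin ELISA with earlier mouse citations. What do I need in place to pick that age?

I should run Kcnq1 knockout serum, known to be high in gastrin, and matched control serum beside the monthly samples, with every mouse fasted and every tube handled cold. Earlier mouse use apparently did not stop one human ELISA from missing a known elevation. A flat curve could therefore make me schedule treatment too late.

If my references separate as expected, I can use the curve. If they do not, flat months tell me nothing, and I will choose the starting age only after retesting saved aliquots in a mouse-validated assay, probably a radioimmunoassay.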